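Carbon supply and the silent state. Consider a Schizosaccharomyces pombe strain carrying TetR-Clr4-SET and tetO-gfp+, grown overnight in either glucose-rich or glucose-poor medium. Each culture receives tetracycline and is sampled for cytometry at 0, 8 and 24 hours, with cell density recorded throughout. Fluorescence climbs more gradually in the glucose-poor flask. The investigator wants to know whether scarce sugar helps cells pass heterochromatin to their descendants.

The usual approach is to divide the final GFP-off fraction by the initial one and call the result memory. That assumes equivalent starting chromatin, which division cannot supply. Low glucose reduces Epe1 and strengthens silencing at a native boundary, yet it weakens silencing of this reporter before tetracycline arrives. It also slows growth, which can prolong apparent persistence. The evidence for the baseline defect is thin, so inspect your own cultures.

Set an off gate at the 99th percentile of GFP-negative cells. Overlay the full time-zero distributions with silenced wild-type and unsilenced controls. Only if the two cultures match should you calculate the ratio, comparing it per doubling as well as per hour.

If the glucose-poor culture starts brighter, report impaired initial silencing and leave inheritance open. Where a distinct off peak exists, you can sort it before release, check H3K9 methylation by ChIP, and follow it with and without tetracycline. This is a logical but unvalidated precaution, and it informs only about the sorted cells.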